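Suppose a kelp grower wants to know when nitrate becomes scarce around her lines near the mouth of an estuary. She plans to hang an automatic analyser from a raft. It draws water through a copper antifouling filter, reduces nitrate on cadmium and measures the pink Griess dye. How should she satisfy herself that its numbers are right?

Most of you would run a standard in clean seawater. That can pass, even through the filter, while real estuarine water loses between a fifth and most of its signal. The copper filter is responsible. Because the tidal rhythm survives, our grower could believe her kelp was starving.

This has been established in the field in one estuarine system, and she has no grounds to think hers exempt. She should fit a 0.45 µm polyethersulfone filter, with a plastic holder and guard for good measure, and try frequent filter changes against fouling.

What if some copper has to stay? Then she collects fresh water at the raft at high and low tide. She runs each batch through plastic, copper and plastic again, in triplicate, letting it stand as long as it would in service. The first plastic result must match an independent copper-free analysis, or the analyser needs servicing. If everything agrees, the part stays provisionally, checked against independently analysed bottles filled away from the intake. If copper reads low beyond replicate scatter, she removes it and rechecks nitrate recovery.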